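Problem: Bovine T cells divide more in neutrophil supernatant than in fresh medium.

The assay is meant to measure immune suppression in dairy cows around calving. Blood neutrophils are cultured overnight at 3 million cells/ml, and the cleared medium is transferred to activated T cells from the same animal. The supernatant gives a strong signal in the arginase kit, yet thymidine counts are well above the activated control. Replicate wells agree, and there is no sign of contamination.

Extend conditioning to 48 and 72 hours, and test those harvests beside 30-minute and 24-hour ones, each with and without 1 mM nor-NOHA from the start to block arginase. Human neutrophils release a small T cell stimulant within minutes, whereas their arginase needs two to three days to remove enough arginine to override it. Overnight medium can therefore boost division despite a strong kit signal, which reports only enzyme capacity under optimized conditions. These timings rest on limited human evidence, so find the crossover in cattle by measuring arginine and proliferation for every harvest.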